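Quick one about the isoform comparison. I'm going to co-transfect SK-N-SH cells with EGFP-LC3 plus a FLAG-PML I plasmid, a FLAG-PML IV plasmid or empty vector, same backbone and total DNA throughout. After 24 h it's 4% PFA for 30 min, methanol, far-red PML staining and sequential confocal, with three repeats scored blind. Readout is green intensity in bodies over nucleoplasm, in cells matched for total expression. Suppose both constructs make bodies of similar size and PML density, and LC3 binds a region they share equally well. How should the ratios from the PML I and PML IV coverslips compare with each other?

The ratio depends on the concentration of accessible LC3-binding sites in the bodies and their affinity, relative to the nucleoplasmic signal. Similar PML density and equal binding to a shared region make the first two terms alike, while similar body size makes optical blurring comparable.

One possible difference is that PML I carries a nuclear export sequence and could hold some LC3 in the cytoplasm. However, that would lower body and nucleoplasmic signals together, largely cancelling in the ratio. It would take a substantial change in site occupancy or in diffuse nuclear PML to separate the groups, and nothing given suggests either. Isoform-specific partners could also mask the shared region, but that would contradict the assumed equal binding. The far-red stain is well separated from EGFP, and both samples share the same tag and fixation, so detection should favour neither.

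The PML I and PML IV coverslips should therefore give approximately equal body-to-nucleoplasm ratios. Both should exceed one if binding is appreciable, and should probably exceed the ratio at endogenous bodies in the empty-vector cells.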